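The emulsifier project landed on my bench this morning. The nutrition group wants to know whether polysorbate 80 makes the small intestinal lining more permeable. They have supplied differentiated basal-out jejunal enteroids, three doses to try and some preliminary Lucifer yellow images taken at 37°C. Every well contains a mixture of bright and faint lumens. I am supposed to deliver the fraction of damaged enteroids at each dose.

My first instinct is to count the bright ones, but that assumes dye only enters between cells. Here the apical membrane faces inward, and efflux, probably via BCRP, can fill a perfectly tight lumen. What I need to know is whether a filled lumen stays filled.

The evidence is slim and experience differs among labs, so I'll begin by timing accumulation in untreated wells. Assuming it occurs, I'll preload everything with 100 µM dye at 37°C, for about 30 minutes or until the plateau. I'll track some 40 enteroids per dose for 90 minutes, keeping calcium in the medium, and normalize each lumen/bath ratio to its end-of-loading value. Then I'll chelate the divalent cations with excess EDTA and look for a steep fall at 30 minutes. Intact means loading, holding and releasing, with the boundary set from untreated and EDTA controls.

What about lumens that are faint throughout? A surfactant might impair transport as well as junctions, so I can't simply call those damaged. I'll report them separately and load a parallel well with Ko143 to see what blocking BCRP looks like.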